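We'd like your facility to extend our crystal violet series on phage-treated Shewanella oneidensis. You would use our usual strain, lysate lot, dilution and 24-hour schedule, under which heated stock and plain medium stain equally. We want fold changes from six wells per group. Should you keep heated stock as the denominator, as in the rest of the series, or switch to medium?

A mock treatment can mislead when it shifts the outcome by itself, as when light alone spoils control mice's maze performance and leaves no room to see the effect of stimulating neurons. The counterpart here is that heat-inactivated stock can increase biofilm, which would understate stimulation and overstate removal. Laboratories get differing results, so anyone using it should check it against plain medium.

That bias requires the two references to differ, however, and your request says that they agree for precisely the conditions we'll use. Either would give the same fold change.

We'll therefore keep heated stock, for continuity. We'll match its volume and dilution to the live stock, subtract blanks, and divide live by heated within each independent experiment.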